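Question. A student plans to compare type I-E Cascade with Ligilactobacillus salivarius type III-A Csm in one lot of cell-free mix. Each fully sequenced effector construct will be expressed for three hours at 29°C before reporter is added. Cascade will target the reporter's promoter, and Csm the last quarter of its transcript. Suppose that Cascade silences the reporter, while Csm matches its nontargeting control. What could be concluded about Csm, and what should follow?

Model answer. A cloning error is the natural first suspect, but the constructs are fully sequenced.

The weakness is that two unlike effectors are judged under a single protocol, with the success of one vouching for the test of the other. Identical treatment need not be equally favourable treatment. A positive control shows that the conditions suit that control, and the very step that helps it may suppress the signal from the sample.

Pre-expression is such a step. It enhances Cascade repression, but can eliminate evident repression by Csm complexes that work when expressed alongside the reporter. This is an empirical difference whose cause has not been identified. The late target adds a second, less well supported, route to a false negative. Calling Csm inactive, or inherently weaker than Cascade, would therefore be unjustified. The result would be inconclusive.

The student should first repeat the Csm test with all plasmids added together, using 1 nM effector plasmid and 0.5 nM reporter, and reading immediately for 16 hours at 29°C. Several guides against early parts of the transcript should be included, since the original site may show nothing even with an active complex. After subtraction of a mix-only blank, each endpoint should be divided by that of a nontargeting reaction started in the same way. A ratio reproducibly below one across three independent experiments, with a template-strand control near one, would demonstrate the Csm activity that the first design could miss.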